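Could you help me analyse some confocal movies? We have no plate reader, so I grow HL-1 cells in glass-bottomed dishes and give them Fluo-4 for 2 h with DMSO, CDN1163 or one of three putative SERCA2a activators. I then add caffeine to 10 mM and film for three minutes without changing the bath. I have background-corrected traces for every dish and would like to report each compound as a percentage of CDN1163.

Make DMSO your 100% instead. CDN1163 raises the peak but can also prolong half-decay from seconds to tens of seconds, possibly by slowing Na⁺/Ca²⁺ exchange. Its peak may therefore be inflated, shortchanging cleaner activators.

For each dish, calculate ΔF as peak minus baseline and report 100 × ΔF / mean same-session DMSO ΔF. Then time the fall from the peak to baseline + ΔF/2. Treat marked slowing, provisionally twice the DMSO time, as confounded. Evidence across dyes is thin, so check how much your own CDN1163 dishes slow.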